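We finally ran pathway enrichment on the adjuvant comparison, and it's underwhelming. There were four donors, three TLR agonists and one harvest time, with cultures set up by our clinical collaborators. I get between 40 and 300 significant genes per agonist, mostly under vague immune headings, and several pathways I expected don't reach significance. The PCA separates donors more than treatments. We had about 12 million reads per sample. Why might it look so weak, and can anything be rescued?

My best bet is that donor variation is masking treatment effects, which is often rescuable. Donors dominating the PCA is common, and 12 million reads is usually adequate for strong TLR responses. I'd check these in order:

1. The model may ignore pairing. Use ~ donor + treatment in DESeq2 or edgeR, comparing each agonist with its donor's control. Remove donor effects for plotting only, and see whether treatments separate.
2. Short gene lists make enrichment weak. Run fgsea on all expressed genes ranked by test statistic, using Hallmark, Reactome or blood transcription modules for more specific answers.
3. Stimulation may have been weak or controls already activated. Plot IFIT1, CXCL10, IL6 and TNF by donor, which is the quickest diagnostic. High controls suggest contamination or handling, while one odd sample suggests a swap or failed culture. Ask your collaborators about processing delays, doses and viability.
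4. The harvest may have missed the peak. Many inflammatory genes peak within 2 to 6 hours, and interferon responses often later.

If interferon is what's missing, ask whether the cultures were whole blood. In short stimulations of citrate (ACD) blood, oligonucleotides such as CpG-C or ORN-8L can induce mainly IL-1/NF-κB genes with little interferon. This doesn't hold everywhere, so check in blood and PBMCs from the same donors, with R848 as an interferon control.

If markers rise consistently, reanalysis should give you a usable comparison, though test agonists directly against each other rather than comparing list sizes. If they're flat, deeper sequencing won't help. Check saved supernatants for cytokines, then pilot doses at 4 and 24 hours by qPCR before repeating with six to eight donors.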